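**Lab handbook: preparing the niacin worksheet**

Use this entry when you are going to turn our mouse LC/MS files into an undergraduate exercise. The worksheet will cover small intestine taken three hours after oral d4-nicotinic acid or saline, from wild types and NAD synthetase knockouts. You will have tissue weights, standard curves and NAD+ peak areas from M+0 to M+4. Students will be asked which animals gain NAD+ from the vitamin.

1. Hand out every mass channel. The knockouts gain unlabeled NAD+, so students given only deuterated peaks would miss their response.
2. Have students correct for natural abundance and convert areas to amounts per milligram, since percent labeling cannot show pool growth.
3. Ask for dosed minus saline means within each genotype for unlabeled, labeled and total NAD+. This separates the gain from the baseline.
4. Accept labeling as evidence for a route only, since masses do not identify enzymes.
5. Base the answer key on the total difference, which captures both genotypes' responses.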